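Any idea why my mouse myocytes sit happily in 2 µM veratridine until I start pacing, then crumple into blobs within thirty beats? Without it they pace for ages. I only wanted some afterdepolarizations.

Your cells are most likely hypercontracting from calcium overload, as 2 µM may be a hundred times what you need. Veratridine preferentially binds open sodium channels, so little happens at rest. Once you pace, even a few modified channels add sodium with each beat, and sodium/calcium exchange can no longer clear enough calcium.

Start near 20 nM, with 1 mM bath calcium and pacing at 1 Hz, just above threshold. Allow a few minutes for extra beats to appear, then pause to look for delayed afterdepolarizations or aftercontractions. The right dose depends on your conditions, so raise it in small steps on separate coverslips if cells stay regular. Stop pacing and lower the dose as soon as resting length starts shrinking, because washout won't reverse hypercontracture.

If even the lowest dose kills them, check your dilution and make fresh stock. If the window is simply too narrow, try a few nanomolar ATX-II for early afterdepolarizations, or 10 to 100 nM isoproterenol with burst pacing for delayed ones.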